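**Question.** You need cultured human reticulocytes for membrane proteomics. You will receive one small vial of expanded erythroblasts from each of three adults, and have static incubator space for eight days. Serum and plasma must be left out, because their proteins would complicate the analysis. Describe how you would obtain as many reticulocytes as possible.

**Model answer.** The restriction draws attention to additives, leaving the bulk of the culture fluid to be chosen by habit. A background chosen that way can cap output however carefully the additives are replaced.

Habit here suggests IMDM, which would probably waste much of each irreplaceable vial.

The base itself affects terminal differentiation, for unknown reasons. On one laboratory's evidence, IMDM gives about 20–30% enucleation on day 8, even with plasma, while human plasma-like medium (HPLM) gives over 50% and more cells. I would use HPLM with 3 U/mL EPO and 500 µg/mL holo-transferrin. Serum mainly provides cholesterol, without which viable counts fall within three days, so I would add 2.5 µM cholesterol solubilized with 0.1 mg/mL methyl-β-cyclodextrin. I would refresh the medium on days 3 and 6 and harvest on day 8, expecting a yield similar to, or slightly below, that with 2% serum.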